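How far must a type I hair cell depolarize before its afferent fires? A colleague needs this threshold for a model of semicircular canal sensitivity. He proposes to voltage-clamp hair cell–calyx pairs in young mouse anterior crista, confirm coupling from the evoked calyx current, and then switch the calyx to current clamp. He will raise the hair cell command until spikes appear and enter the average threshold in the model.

Confirming a pair by its calyx current is the usual approach, but it does not establish that the hair cell is clamped. In this tissue, a pipette whose seal has gone can still evoke graded inward currents resembling transmission. If such a current brought the afferent to threshold, he would log a command voltage that the hair cell membrane never followed, and the model would inherit the error.

Each threshold search needs a presynaptic test on either side of it, recorded without leak subtraction or whole-cell cancellation. Pulses of ±10 mV about −100 mV should reveal membrane capacity transients and a seal greater than 100 MΩ. Steps from −130 to 0 mV, 10 mV apart, should reveal nonlinear voltage-gated currents. An ohmic trace near 10 MΩ without transients indicates an effectively open pipette. The same test applies if he changes internal solutions, since potassium-free ones have not been shown to prevent the artifact.

He should discard any search that fails either test, even if spiking is reliable, and give the model the average of the remaining thresholds.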